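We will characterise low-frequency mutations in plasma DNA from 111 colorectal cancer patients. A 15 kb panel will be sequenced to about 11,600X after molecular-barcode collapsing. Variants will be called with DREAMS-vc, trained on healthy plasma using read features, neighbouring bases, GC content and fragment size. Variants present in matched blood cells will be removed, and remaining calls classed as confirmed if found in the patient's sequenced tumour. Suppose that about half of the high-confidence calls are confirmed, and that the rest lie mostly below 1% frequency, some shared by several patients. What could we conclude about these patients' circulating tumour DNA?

It is tempting to read your unconfirmed half as tumour heterogeneity, but you are testing roughly five million possible substitutions across the cohort. Even a false-call rate of one in 100,000 would yield about fifty calls. Barcodes do not remove all damage-derived errors, and a model trained on healthy plasma can miss site-specific errors or differences in patient sample handling. Such errors would be low in frequency and recur between patients, just as yours do. Independent tumours rarely share exact substitutions outside driver hotspots.

Clonal haematopoiesis could also contribute. A 0.2% clone gives about 23 molecules at your plasma depth, but only two at 1,000X, so blood subtraction is dependable only at comparable sensitivity.

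Some calls may be real subclones or metastases missed by the biopsy, particularly at KRAS hotspots, but this design cannot establish how many.

You can conclude that the confirmed calls demonstrate circulating tumour DNA in the patients carrying them. The remainder are of unresolved origin, and the shared non-hotspot calls are most likely artefacts. Before claiming additional tumour diversity, run held-out healthy plasma processed alongside the patients, blacklist recurrent background sites, and retest survivors in an independent plasma aliquot and equally deeply sequenced blood cells.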